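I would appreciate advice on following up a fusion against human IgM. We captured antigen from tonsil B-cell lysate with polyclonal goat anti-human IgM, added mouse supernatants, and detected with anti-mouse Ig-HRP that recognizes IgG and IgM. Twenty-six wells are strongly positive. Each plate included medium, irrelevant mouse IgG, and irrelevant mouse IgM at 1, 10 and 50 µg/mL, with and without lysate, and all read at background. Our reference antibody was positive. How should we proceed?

A hurried hit list from this kind of sandwich can mistake IgM secretion for antigen binding, but only when the capture serum itself binds mouse IgM. That can happen even with mouse-adsorbed serum, and the remedy is to add protein G detection on plates coated with F(ab')2 antibody.

Your plates have already answered that question. Irrelevant mouse IgM stayed at background across the concentrations expected in supernatants, on the same coat and with a conjugate able to see it. This lot is not capturing mouse IgM, so you can read the screen as it stands, with no extra detector.

Expand the twenty-six wells and freeze backups now. Repeat the ELISA on fresh supernatant to make sure that they are still secreting, then subclone the stable ones by limiting dilution and isotype them as you normally would. Because a lysate can bring other proteins along with the antigen, finish with the usual specificity tests on purified human IgM and on cells that do and do not express it. Keep the same controls when you open another lot.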